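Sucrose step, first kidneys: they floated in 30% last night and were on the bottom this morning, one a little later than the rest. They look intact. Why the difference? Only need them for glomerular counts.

Nothing is wrong. Sinking means the sucrose has soaked in, and kidneys commonly get there a few hours apart. The straggler was probably a little larger, or had some fat, capsule or a trapped air bubble holding it up. That won't affect your counts.

Since they are all down, you can freeze them today. If the late one has only just sunk, give the batch a few more hours at 4°C. Another day or two does no harm either.

Trim off any fat, halve each kidney in the same plane if you haven't already, and blot away the surface sucrose so the OCT grips. Let them sit in OCT for 15 to 30 minutes, then freeze cut face down in isopentane chilled with dry ice. Powdered dry ice also works. Store the blocks tightly wrapped at minus 80°C, and cut at about 10 µm and minus 20°C after half an hour in the cryostat.

For a simple comparison, count glomeruli per cortical area on H&E or PAS sections from matching levels, at least 200 µm apart to avoid counting any twice. If you need total number per kidney, plan disector/fractionator sampling before trimming into the blocks, because it requires section pairs from a known fraction of the whole organ.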